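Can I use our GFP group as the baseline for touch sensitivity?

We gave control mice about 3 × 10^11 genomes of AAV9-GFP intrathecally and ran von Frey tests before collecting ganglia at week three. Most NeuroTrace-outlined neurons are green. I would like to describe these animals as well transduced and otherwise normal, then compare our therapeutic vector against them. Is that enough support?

Best answer: Most people would inspect the outlined neurons and conclude that they look fine. However, that samples only cells that still stain. This dose can leave intensely green neurons NeuroTrace-negative and replace others with satellite cell nodules. Look through GFP for unoutlined neurons with nuclei, add those positives to your numerator and denominator, and present both versions, since the correction is unvalidated and possibly small. Crucially, score nearby hematoxylin and eosin sections blind for nodules and excess mononuclear cells. If you find lesions, you cannot call this baseline normal, so include vehicle-injected controls.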